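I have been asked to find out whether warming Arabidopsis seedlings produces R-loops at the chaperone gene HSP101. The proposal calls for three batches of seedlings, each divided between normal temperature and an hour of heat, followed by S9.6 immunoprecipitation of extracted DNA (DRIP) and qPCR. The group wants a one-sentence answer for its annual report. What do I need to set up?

My concern is what a blank would mean. At yeast HSP104 after 15 minutes of heat, DRIP shows no induction despite a working positive locus, yet crosslinked immunoprecipitation of tagged RNase H1 (R-ChIP) shows a rise. In a plant heated for an hour, that is something to check before I abandon DRIP.

I need both assays on warm and control seedlings. DRIP gets a positive locus and an RNase H-digested aliquot. R-ChIP needs tagged enzyme, empty vector and a tagged mutant that cannot bind hybrids, since empty vector says nothing about nonspecific crosslinking of the enzyme.

With a blank alone, I could safely write "DRIP detected no increase." Writing "heat produces no R-loops" would overreach. With an R-ChIP rise above both controls, I could write "RNase H1 recruitment supports hybrid formation," though "the hybrids are too fragile to extract" would still claim more than I had measured.

I will request the lines, run the two together, and stay with DRIP if it gives an increase that RNase H removes.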